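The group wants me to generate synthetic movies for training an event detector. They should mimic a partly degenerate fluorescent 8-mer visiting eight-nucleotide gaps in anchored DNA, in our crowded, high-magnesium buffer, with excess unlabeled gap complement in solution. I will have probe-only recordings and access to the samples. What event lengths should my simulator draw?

I cannot just thin out the probe-only events. Matched competitor can markedly shorten measured dwells here, even without a designed toehold, so I could end up training the detector on events that are too long. The evidence is thin and labs get different results, so I will check our samples. I will measure dwells and total binding without competitor, then with matched and mismatched competitors separately, including our working concentration. If dwells stay flat, making events rarer is enough. If they fall, my simulator will draw from the distribution measured at that concentration.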